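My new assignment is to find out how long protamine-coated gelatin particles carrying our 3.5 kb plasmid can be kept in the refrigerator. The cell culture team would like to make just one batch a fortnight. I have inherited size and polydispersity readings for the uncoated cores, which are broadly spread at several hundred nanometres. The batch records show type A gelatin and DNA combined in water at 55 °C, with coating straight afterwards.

A storage trial on these cores would only date a poor preparation. Combining the ingredients that hot gives uneven particles at least twice the achievable size, so I will remake them first.

After dissolving gelatin at 55 °C in water around pH 6, I will let both ingredients settle at 37 °C. Then I will add one volume of 100 µg/mL plasmid to one volume of gelatin and vortex flat out for a minute. From individually measured mass ratios between 20:1 and 100:1, I will keep one just clear of charge neutrality, where clumping occurs. My targets are 150–200 nm and polydispersity around 0.2.

Before coating, the cores need four passes through 55 °C for 30 minutes and 0 °C for 5 minutes, which replaces chemical crosslinking. That may extend size stability from days to weeks, but the evidence is narrow. I will therefore follow coated batches, with and without cycling, at 4 °C for three weeks and check transfection before promising anyone a fortnight.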